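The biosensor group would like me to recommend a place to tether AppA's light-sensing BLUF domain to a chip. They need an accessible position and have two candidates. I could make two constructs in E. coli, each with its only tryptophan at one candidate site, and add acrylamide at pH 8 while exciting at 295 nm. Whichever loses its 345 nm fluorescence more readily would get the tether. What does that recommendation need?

It needs the light to come from the sites I am comparing. This domain fluoresces substantially near 345 nm with all its tryptophans replaced, and a buffer blank misses that. The dimmer construct would carry a larger share of background, which could reverse my ranking.

First I will measure buffer, both constructs and a tryptophan-free variant, matching protein concentration, pH and settings. If the variant adds negligibly to buffer compared with either construct, I can quench as planned.

If it emits, I will repurify it. Losing the signal would point to contamination, so I would purify everything that way and compare again.

If the signal stays, I will record the variant's emission and 295 nm absorbance from about pH 6 to 9, wherever it stays folded. Should both rise reversibly, I will try a lower pH that preserves function and recheck.

Any remaining background means putting 7-azatryptophan at each site. I will grow an E. coli strain unable to make tryptophan, wash the cells three times and starve them of tryptophan for 30 minutes at 30 °C. They then get 15 minutes with the analogue, 30 minutes at 18 °C, and 0.8 mM IPTG for induction.

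With excitation at 310 nm and detection at 380 nm, the labelled AppA domain gives a clear band and the unlabelled domain gives none. I will run my own unlabelled controls, and test the light-induced spectral shift and dark recovery, before comparing quenching.

My benchmate asks, "So what's glowing, and do you have to know before you start?"

It is probably ionized tyrosine, since the tryptophan-free domain's 295 nm absorbance titrates near pH 8, but a co-purified protein could emit the same way. The cause affects whether cleaning or lowering the pH will help. The variant reveals the background either way, so I am ordering it with the two constructs.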